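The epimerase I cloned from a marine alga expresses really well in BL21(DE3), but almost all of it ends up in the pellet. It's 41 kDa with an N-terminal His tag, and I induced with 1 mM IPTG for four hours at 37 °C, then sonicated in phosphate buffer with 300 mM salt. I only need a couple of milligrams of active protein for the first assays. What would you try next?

I'd first induce colder and more gently, since fast expression at 37 °C often outruns folding, particularly for an enzyme from a cool marine organism. Grow to an OD600 of about 0.6, cool to 16 to 18 °C, add 0.1 mM IPTG and leave for 16 to 20 hours.

You only need a small soluble fraction, so put the supernatant from a litre over 0.5 to 1 mL of nickel resin even if the band looks faint. Lyse on ice in short pulses, adding 10% glycerol, 10 mM imidazole and 0.5 mM TCEP to your buffer at pH 7.5 to 8. If it belongs to an NAD-dependent family, include 0.1 mM NAD+ too.

While that grows, check the sequence for a transit peptide, signal peptide or membrane anchor. Algal proteins often carry these, and cooling is unlikely to compensate. Compare it with homologues and an AlphaFold model, and trim any such extension.

If the yield is still too low, I'd try these in order:

- Check lysis, because unbroken cells also carry protein into the pellet. If most host bands are there too, add lysozyme and sonicate more thoroughly.
- Fuse it to MBP or SUMO with a cleavable linker. Assay before and after cleavage, since fusions can keep misfolded protein soluble.
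- Coexpress GroEL/GroES, or use ArcticExpress at about 12 °C. If the native enzyme is secreted and likely to have disulfides, choose SHuffle instead.

You can compare conditions in 10 mL cultures by running equivalent amounts of total, soluble and pellet fractions on a gel. Assay the supernatants against an empty vector control too, as E. coli has its own epimerases. Go with whichever gives the most activity, and test the purified enzyme fresh before freezing it all.

If none of that works, move to Pichia or try refolding washed inclusion bodies from 8 M urea, though recovering activity that way can take a lot of screening.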